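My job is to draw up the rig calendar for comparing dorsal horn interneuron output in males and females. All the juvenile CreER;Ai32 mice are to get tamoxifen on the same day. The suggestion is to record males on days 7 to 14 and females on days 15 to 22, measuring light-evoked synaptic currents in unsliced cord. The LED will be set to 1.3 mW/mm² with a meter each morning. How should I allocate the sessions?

Lamp drift is the obvious objection to recording in blocks, but the daily metering deals with it. What bothers me is that the groups sit at different distances from the moment a gene is turned on. While its product is still rising, whichever group goes later gets a stronger tool.

For me that tool is channelrhodopsin. In one dorsal horn line, photocurrent climbs from roughly 10 pA at one week to over ten times that at three, probably through continued opsin accumulation. My earliest males would have fluorescent cells that never fire, while my last females might respond well. I'd report stronger connections in females, having created the difference with my calendar. Alternating the sexes would remove that bias but still waste the early animals.

So nobody gets recorded until at least three weeks after tamoxifen. I'll use staggered litters, dose each at P14, and record at five weeks, alternating sexes with matched intervals. I'll reserve time to measure peak photocurrent in labelled cells, using a 500 ms step at −70 mV, and plot it against days since induction for both groups.

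Waiting doesn't guarantee that cells follow a train, so the first sessions go to spike probability and jitter at 0.1, 2 and 10 Hz. The comparison gets the slots after that, starting with ten 5 ms pulses at 0.1 Hz.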